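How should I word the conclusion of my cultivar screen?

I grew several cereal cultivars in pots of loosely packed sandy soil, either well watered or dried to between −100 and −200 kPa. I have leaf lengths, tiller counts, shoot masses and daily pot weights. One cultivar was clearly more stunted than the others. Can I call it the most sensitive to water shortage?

Best answer: Not yet, because drying also hardens soil. Even loose loamy sand can go from about 0.3 to 1 MPa penetrometer resistance by −200 kPa. At 0.75 MPa, expect wheat with ample water to lose roughly a tenth to a fifth of its leaf length and up to half its tillers. You may mainly have ranked sensitivity to root impedance.

Start by probing wet and dry pots with a 2 mm, 30° cone penetrometer. Compare root diameters too, at equal nitrate supply. Impedance thickens roots, whereas water stress tends to thin them or leave them unchanged.

Then apply impedance without drying. Grow your cultivars in sand columns standing in nutrient solution, with the water table 30 cm down. About 17 kg on a 14 cm surface disc gives roughly 0.75 MPa, against 0.2 MPa under foam dummies. If stressed-to-control ratios and rankings match your pots, that supports impedance, although the evidence is indirect.

Until then, write "sensitive to moderate soil drying, quite possibly through hardening", and say that sensitivity to water shortage has not been shown.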